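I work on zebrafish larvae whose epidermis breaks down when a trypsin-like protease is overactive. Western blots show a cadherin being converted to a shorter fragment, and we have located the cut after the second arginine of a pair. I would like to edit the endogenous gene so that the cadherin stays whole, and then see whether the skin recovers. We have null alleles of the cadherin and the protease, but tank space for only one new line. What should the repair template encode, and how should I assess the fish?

Encode glutamine in place of the second arginine, and leave the first alone. Removing both looks safer, but one change may stop most of the cutting, whereas two can cripple the protein and damage the very skin you hope to save.

Next, raise homozygotes with normal protease activity beside wild types and both of your null lines. Compare survival, tissue sections and measured dye entry, even if the cadherin is plentiful and correctly placed, since neither proves that it works. Larvae resembling the cadherin null cannot answer your question. Larvae resembling the protease null suggest that ordinary cleavage is required.

Then cross into the overactive background. Run healthy, diseased and edited diseased larvae on one blot, and divide fragment by full-length signal to obtain r. The fraction of excess cleavage removed is (r_diseased − r_edited) / (r_diseased − r_healthy). Revisit the first arginine only if considerable cutting remains. Assess recovery before the edit causes trouble of its own.

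This advice derives from one mouse protein, so let your own comparisons decide whether it holds in fish.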